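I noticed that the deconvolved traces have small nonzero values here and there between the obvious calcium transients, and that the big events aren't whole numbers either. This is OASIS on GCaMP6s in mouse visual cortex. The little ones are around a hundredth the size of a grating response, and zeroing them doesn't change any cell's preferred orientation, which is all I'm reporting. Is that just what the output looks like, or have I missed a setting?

That's just what the output looks like, and you haven't missed a setting. OASIS estimates how much new calcium signal is needed in each frame to explain the trace. Its output is continuous and scaled to your fluorescence, so even the big events have no reason to be whole numbers. The tiny values mostly come from fitting noise and small mismatches between the model and the real GCaMP6s transient.

There is an optional minimum event size, s_min, in implementations such as CaImAn, which suppresses those values. It's useful when you need discrete events, but you've already shown that removing them leaves every preferred orientation unchanged. I'd keep the unthresholded output and carry on, without rounding or rerunning anything.

In the write-up, call it deconvolved activity in arbitrary units, since it isn't calibrated to spike counts, and give the software version and decay constant. You can also mention that zeroing the small values did not alter orientation preferences.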